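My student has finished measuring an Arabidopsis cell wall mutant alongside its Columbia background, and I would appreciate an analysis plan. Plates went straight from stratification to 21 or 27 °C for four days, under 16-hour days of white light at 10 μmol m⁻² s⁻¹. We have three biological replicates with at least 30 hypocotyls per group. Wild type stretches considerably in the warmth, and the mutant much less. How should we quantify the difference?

Use the ordinary percent comparison. Warming from germination in long days gives a poor assay when the light is bright, because CRY1 suppresses the wild-type response. You worked at 10, where that masking is not a concern, and your controls responded well. Within each replicate, subtract each genotype's cool mean from its warm mean, divide by the cool mean and multiply by 100. Express the mutant's value as a fraction of wild type's, and show absolute lengths to reveal any baseline difference. A consistently low fraction supports a reduced response under these conditions.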